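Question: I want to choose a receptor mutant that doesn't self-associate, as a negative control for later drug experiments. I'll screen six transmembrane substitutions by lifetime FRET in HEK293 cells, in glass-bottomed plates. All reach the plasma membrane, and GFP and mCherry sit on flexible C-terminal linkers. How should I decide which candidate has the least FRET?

Best answer: Your choice depends on where you put zero. If a zero point is assumed, anything wrong with it gets reported as the effect you were looking for. Isotope modellers meet something similar: supposed constants for microbial nitrogen conversion can vary with the water's label, probably because they soak up oxygen exchange missing from the equations.

Your zero is the unquenched GFP lifetime. Picking the longest raw lifetime, or the one nearest wild-type donor alone, favours any candidate whose baseline happens to be long. Your chosen negative control could then associate perfectly well.

A transmembrane substitution can lengthen donor-only lifetime by roughly 0.4 ns, enough to conceal about 14% FRET, without disturbing trafficking or signalling. The reason is unknown, so you can't pick out such mutants beforehand. Give all six candidates and wild type paired wells, donor alone and donor plus matching acceptor, making fourteen transfections per session. Add a non-interacting membrane control. Calculate 1 − τDA/τD within each pair from amplitude-weighted lifetimes, and shortlist those that match the control at comparable expression.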